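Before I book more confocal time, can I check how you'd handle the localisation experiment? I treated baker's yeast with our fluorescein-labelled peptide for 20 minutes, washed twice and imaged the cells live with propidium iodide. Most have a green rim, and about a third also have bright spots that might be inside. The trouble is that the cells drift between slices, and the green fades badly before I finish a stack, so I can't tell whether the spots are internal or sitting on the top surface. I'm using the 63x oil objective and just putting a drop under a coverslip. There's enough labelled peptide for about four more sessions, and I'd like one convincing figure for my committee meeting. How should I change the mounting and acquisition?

I'd immobilise the cells on concanavalin A, use much less light, and add a quencher to distinguish surface from internal peptide.

1. Coat a #1.5 glass-bottom dish with 1 to 2 mg/mL concanavalin A for 15 to 30 minutes, then rinse. Settle the washed cells for ten minutes, rinse off loose ones and cover with assay buffer. If they still move, use a 2% agarose pad under a sealed coverslip.

2. Find and focus in transmitted light. Start the 488 nm laser around 0.5 to 1%, with your most sensitive detector, fast scanning and no more than twofold averaging.

3. Crop to a few cells, with roughly 100 nm pixels, a pinhole of 1 Airy unit and 0.35 µm steps over 6 to 7 µm. If fading persists, take just three to five central slices. A spot that peaks there, well within the rim, is unlikely to be on top.

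4. Add calcofluor white at about 5 µg/mL after peptide treatment to outline the wall. Acquire channels sequentially, green first, and score PI-positive cells separately, since peptide can enter after death.

5. Image a central plane before and just after adding trypan blue at about 0.1%. It quenches accessible fluorescein, so spots that survive while the rim dims are probably internal. Record PI first, because trypan blue also fluoresces red, and use a buffer addition to control for bleaching.

Practise the mounting with unlabelled cells, which also gives you an autofluorescence control. Then spend one session on settings and three on replicates. Fluorescein is dim in acidic compartments, so a dark vacuole doesn't exclude uptake.

For the figure, show a central slice, an orthogonal view and the quenching pair, with the percentage of PI-negative cells containing internal spots in each replicate.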